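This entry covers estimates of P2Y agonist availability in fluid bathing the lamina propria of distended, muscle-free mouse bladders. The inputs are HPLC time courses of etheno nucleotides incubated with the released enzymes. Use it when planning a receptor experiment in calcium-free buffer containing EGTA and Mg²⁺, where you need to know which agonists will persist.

1. Collect enzymes in normal Krebs, then wash portions identically into normal or EGTA buffer, so that release and handling match.
2. Assay etheno-ATP and etheno-ADP separately in both. The EGTA buffer shortens ATP survival but prolongs ADP survival, so assuming uniformly faster clearance underestimates the ADP available to P2Y receptors.
3. Confirm both directions in three batches, because labs report differing outcomes.
4. Repeat with unmodified nucleotides, which may behave differently.
5. Base each agonist's availability on its own time course, including ADP formed from ATP.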